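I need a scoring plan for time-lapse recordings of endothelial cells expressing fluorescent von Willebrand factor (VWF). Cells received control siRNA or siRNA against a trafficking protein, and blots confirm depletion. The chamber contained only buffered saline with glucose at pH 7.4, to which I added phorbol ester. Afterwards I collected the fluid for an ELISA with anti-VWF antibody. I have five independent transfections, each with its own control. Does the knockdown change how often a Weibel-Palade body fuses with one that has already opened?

You can answer this by comparing knockdown and control directly.

Extra controls become necessary when something in the bath obstructs cargo release. Anti-VWF antibody traps the protein at exit sites, and medium at pH 5.5 prevents it from unfurling. Combined with a treatment such as actin disruption, which alone prolongs opening without increasing cumulative fusion, obstruction can produce a large rise, probably by stalling membrane retrieval. Your cells secreted into plain saline at physiological pH, and the antibody touched only the collected fluid. That problem is absent, so proceed as follows.

1. Code the recordings so that the scorer does not know which siRNA was used. Choose one observation window after stimulation and apply it throughout.
2. Mark every fusion event, using the same criteria for the change in granule shape and loss of fluorescence in both groups.
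3. Call an event cumulative when a granule discharges into one that visibly fused earlier. Step through the frames to establish the order, and do not count neighbouring sites that remain separate.
4. Divide cumulative events by all fusion events for each condition in each transfection. Fractions matter because a knockdown may change granule number or total secretion.
5. Subtract each control fraction from its matching knockdown fraction. Report the mean of the five differences with a 95% confidence interval, treating the transfection as the replicate.
6. Present the ELISA separately as a measure of how much VWF reached the fluid.

Expect live imaging to give lower fractions than electron microscopy, because an emptied granule is invisible and later fusion with it can be missed. If the knockdown changes how quickly granules empty, it may also change how many events you miss, so state that limit.

A reproducible difference can be reported as an effect of the knockdown on observed cumulative fusion. Whether it acts through release, retrieval or another step is a separate question.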